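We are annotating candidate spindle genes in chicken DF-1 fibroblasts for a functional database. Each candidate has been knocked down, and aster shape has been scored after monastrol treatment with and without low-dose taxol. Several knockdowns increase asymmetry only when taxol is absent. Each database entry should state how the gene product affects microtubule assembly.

**Analysis plan**

Labelling these hits as growth inhibitors could enter some functions backwards, because depleting an assembly factor can give the same taxol-sensitive shape. Every hit will initially read "involved in spindle microtubule dynamics, direction undetermined".

**Cellular evidence.** We will quantify prometaphase spindle volume during rewarming after an hour on ice. A time-zero measurement will reveal cold-resistant remnants. Delayed recovery will count towards a role supporting assembly.

**Biochemical evidence.** We will incubate 1 µM protein with 1 mM GTP and 2.5–5 µM tubulin at 37 °C, under conditions where buffer and BSA controls remain unassembled. Increases in absorbance at 340 nm will require microscopic confirmation of filaments. Inhibition will be tested at tubulin concentrations that let controls assemble.

**Decision rule.** An entry will receive a direction only when both kinds of evidence agree, whatever the asters suggested. Statements about plus-end speed will additionally require mitotic EB3 tracking.

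**Limits.** The concern comes from sparse human-cell evidence, and findings elsewhere are inconsistent. We will check its relevance to chicken cells by comparing final assignments with the original aster scores.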